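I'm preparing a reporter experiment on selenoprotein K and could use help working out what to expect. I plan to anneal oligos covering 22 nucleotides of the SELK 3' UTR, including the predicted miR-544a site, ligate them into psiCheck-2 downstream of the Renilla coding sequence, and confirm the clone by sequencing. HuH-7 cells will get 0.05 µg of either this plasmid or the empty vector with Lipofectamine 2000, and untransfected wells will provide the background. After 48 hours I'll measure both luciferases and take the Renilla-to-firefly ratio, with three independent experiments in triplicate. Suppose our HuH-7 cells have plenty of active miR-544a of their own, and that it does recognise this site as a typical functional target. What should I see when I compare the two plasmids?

Your insert will be transcribed into the Renilla 3' UTR, after the stop codon and before the polyadenylation signal, so the enzyme itself is unchanged. Argonaute loaded with miR-544a can bind there, promoting deadenylation and decay and reducing translation. Firefly comes from a separate transcript on the same plasmid, so it escapes that repression while correcting for delivery and lysis. Your untransfected wells supply the background to subtract from each signal before taking the ratio.

One question is whether adding any short sequence would lower Renilla output. To mimic repression, those 22 nucleotides would have to cut expression by tens of percent, for example by introducing a destabilising element or another microRNA site. That can happen with a particular sequence, but it isn't a general consequence of slightly lengthening a UTR that already contains a cloning region. It is unlikely here and doesn't alter the prediction, although a seed mutant or a miR-544a inhibitor would let you attribute the drop specifically.

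The other question is whether reporter transcripts could outnumber the available microRNA, leaving most of them unrepressed. That would need a large excess of sites. With only 50 ng of plasmid, one site per transcript and plenty of active miR-544a, I would expect at most some weakening in the most heavily transfected cells. Forty-eight hours is also long enough for reduced synthesis to show in the amount of enzyme.

You should therefore see a lower Renilla-to-firefly ratio with the SELK construct than with the empty vector, with firefly broadly similar between them. A single, partially complementary site usually gives modest repression, so as a rough estimate, expect 0.5 to 0.8 with the empty vector set to 1. You shouldn't need to add a mimic to see it.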